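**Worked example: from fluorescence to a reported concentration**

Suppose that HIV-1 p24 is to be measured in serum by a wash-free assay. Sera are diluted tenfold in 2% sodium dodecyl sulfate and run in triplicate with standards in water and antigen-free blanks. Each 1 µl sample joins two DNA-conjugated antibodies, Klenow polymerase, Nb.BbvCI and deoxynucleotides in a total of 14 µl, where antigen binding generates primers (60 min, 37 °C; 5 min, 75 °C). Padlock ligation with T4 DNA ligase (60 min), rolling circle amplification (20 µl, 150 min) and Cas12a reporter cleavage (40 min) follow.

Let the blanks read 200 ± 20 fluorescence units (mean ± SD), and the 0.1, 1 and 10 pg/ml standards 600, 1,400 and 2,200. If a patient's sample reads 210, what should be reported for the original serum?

The serum carries SDS into the reaction, whereas the standards carry none. Diluting 1 µl to 14 µl leaves about 0.13% SDS, and with no wash, about 0.09% remains in the 20 µl amplification. Polymerases and other DNA-processing enzymes are commonly inhibited at roughly 0.01%.

Could serum protein absorb the detergent? The aliquot contains roughly 7 µg of protein, which can bind about 10 µg of the 18 µg of SDS present. That still leaves around 0.06% in the first reaction, and nothing is added to sequester it. Klenow and Nb.BbvCI will very probably be inactivated, and antibody binding may also suffer. Few primers will form, whether or not p24 is present.

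The reading of 210 is below the detection threshold of 200 + (3 × 20) = 260. Ordinarily we would multiply the lowest standard by ten and report "not detected, below 1 pg/ml". Here, however, a strongly positive serum would also be expected to read near the blank. The good standard curve shows only that the assay works in water.

**The result should be reported as invalid, with no concentration or upper limit assigned.** Repeat the measurement after removing the SDS or changing to an enzyme-compatible diluent. Prepare the standards and blanks in identically treated p24-negative serum, and confirm that p24 spiked into the patient's sample is recovered before accepting a negative result.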